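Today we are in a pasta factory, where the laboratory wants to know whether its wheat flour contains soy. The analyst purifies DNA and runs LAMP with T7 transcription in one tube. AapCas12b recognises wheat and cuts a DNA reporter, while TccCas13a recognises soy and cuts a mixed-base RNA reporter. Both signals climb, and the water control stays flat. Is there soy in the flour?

We cannot tell yet. You probably assigned the RNA signal to Cas13a, but AapCas12b, once activated by wheat, can cut that reporter too. Water never switches the enzyme on, so a clean blank settles nothing about this.

Here is the control to remember. Put plenty of pure wheat target into the complete mixture and compare its RNA channel with the blank. Experience with this pair is mixed, so you have to look for yourself. If the channel stays flat, TccCas13a can go on reporting soy.

If it rises, leave out Cas13a. A signal that remains and needs activated Cas12b tells you to change the reporter. Use poly(T) DNA for AapCas12b, and move soy to HheCas13a with poly(U), an RNA that AapCas12b spares. Screen primers and guides and confirm a usable one-pot signal first, because HheCas13a can fail in this format. TccCas13a is then suitable only as an internal control, with wheat itself counting as proof of a valid sample.

Finally, run neither target, each alone and both. Abundant wheat must leave the soy channel at baseline.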